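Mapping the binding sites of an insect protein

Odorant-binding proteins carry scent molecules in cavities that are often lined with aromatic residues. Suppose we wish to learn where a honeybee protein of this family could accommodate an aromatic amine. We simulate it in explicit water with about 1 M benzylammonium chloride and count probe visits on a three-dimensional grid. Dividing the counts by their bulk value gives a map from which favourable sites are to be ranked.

Such a map assumes that probes circulate freely through a well-mixed solvent. A positive charge seems to ensure this, but counterions at 1 M screen repulsion over about 3 Å, and simulated aromatic cations can gather into π-stacks. Fewer free molecules then reach the protein, and the bulk reference becomes unreliable. Allow for a correction from the outset.

Begin with a short, unmodified simulation. Calculate the radial distribution function between probe ring centres, along with cluster sizes. Long-lived stacks and a pronounced peak between 3.5 and 6 Å signal aggregation. If the probes already mix, leave the model alone.

Otherwise, fix a chargeless dummy atom at the centre of each probe ring. Between dummies, apply U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], taking Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber files expect half of Rmin, or 6 Å. The large radius and tiny well depth impose roughly 53 kcal/mol at 4 Å but only 0.4 at 6 Å, which forbids stacking while leaving longer separations almost untouched.

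Next, set the Lennard-Jones interaction between the dummy and all other atom types to zero, for instance with changeLJPair in ParmEd. This step is essential, because the default combining rules would make the probe repel water and the very residues being mapped.

Repeat the simulation and verify that the stacking peak has gone and the curve settles near one. Build maps only from frames recorded after mixing. Ten replicas of 20 ns, each with its first half removed, are a reasonable start for side-chain motions, although a buried cavity may take longer. Map separately with a neutral probe such as pyrimidine, since different probes can reveal different conformations.

The evidence for this treatment is narrow, resting on protonated isoindoline in GAFF2 and TIP3P, and it says little about real solutions. For benzylammonium, treat the parameters as starting values to be checked as above. Remember also that a cavity large enough for two rings may now admit only one.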